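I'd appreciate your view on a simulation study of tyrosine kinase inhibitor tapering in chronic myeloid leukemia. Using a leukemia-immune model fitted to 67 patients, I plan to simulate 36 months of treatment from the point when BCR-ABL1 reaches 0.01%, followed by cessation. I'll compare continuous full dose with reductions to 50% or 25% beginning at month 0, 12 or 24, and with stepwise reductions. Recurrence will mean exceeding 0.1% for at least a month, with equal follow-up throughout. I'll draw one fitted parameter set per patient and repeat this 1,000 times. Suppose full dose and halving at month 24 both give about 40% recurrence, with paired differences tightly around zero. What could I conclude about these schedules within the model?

Treatment duration can affect how much leukemia remains at cessation, so a window other than 36 months might shift the 40%. For it to bias this comparison, though, the schedules would need different durations or follow-up. Here they share both, along with the same patients and parameter draws, so the window simply defines the question you have answered. Recurrence is also far from zero or 100%, leaving room for a difference to appear.

Within the model, 24 months at full dose followed by 12 at half dose prevents recurrence as well as 36 months at full dose, while using half as much drug in the final year and one-sixth less overall.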